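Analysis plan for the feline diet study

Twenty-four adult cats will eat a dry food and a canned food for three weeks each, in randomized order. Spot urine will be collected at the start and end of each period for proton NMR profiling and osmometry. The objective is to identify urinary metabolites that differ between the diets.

Canned food is expected to dilute urine. If osmolality halves, dividing by it doubles any constant signal and mimics a diet effect. Metabolites must therefore meet two conditions before normalization.

First, they must remain quantifiable. We will review peak assignments and fits in the lowest-osmolality spectra and tabulate results below the quantification limit by diet and visit. Compounds that fail widely in a group will be excluded from comparisons involving it. Isolated low measurements will be retained with flags, and nondetects will be modeled as censored, without constant substitution.

Second, their raw concentrations must follow dilution. We will plot and regress log concentration on log osmolality, overall and within diet and visit, because true diet effects can mask tracking. Slopes near one support normalization. Compounds with little spread and slopes near zero will be documented and reported undivided. Lacking a validated threshold, we will consider confidence intervals and assay precision.

Eligible concentrations (µmol/L) will be divided by osmolality (mOsm/kg), giving approximately µmol/mOsm, and logged. Patterns resembling reciprocal osmolality will be reinspected. Spot sampling precludes confirmation by excreted amounts.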